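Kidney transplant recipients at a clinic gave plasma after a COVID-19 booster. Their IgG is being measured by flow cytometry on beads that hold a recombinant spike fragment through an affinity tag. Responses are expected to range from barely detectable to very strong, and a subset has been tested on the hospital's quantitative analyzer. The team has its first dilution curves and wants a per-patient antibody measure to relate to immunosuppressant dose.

Each fluorescence value can be written as background plus an amplitude times a shape:

F(d) = B + A × g(d).

Here d is the dilution factor, and g falls from one toward zero as plasma is diluted. The conventional titer, EC50, solves g(d) = 1/2. The amplitude A appears nowhere in that equation.

Imagine two patients with the same g, a background of 50, and amplitudes of 300 and 30,000. Their titers are equal although one gives a hundred times the specific signal at every dilution. Amplitude gaps this large can occur in bead serology and can reflect antibody level. Discarding them can leave EC50 in poor agreement with an independent assay.

Now divide by background. Wherever g is close to one, F/B ≈ 1 + A/B, giving 7 and 601 for our imaginary pair. Both curves are flat there, yet the patients are clearly distinguished. Subtracting B and integrating also works, because the result is A times the area under g.

To apply this, take patients across the response range and prepare eight dilutions in fourfold steps, beginning at 1/25. Measure B with antigen-free beads in the same wells. Titrate pooled positive plasma on each plate so that drift can be followed and values tied to a standard.

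Next comes the crucial inspection: view all curves together in their original units. Similar amplitudes permit EC50. Widely scattered amplitudes rule out both normalizing and fitting a common maximum.

In that case, set y = F − B and sum across the same seven intervals for each patient:

AUC = Σ [(yᵢ + yᵢ₊₁)/2] × log₁₀4.

Also obtain log₁₀(F/B) where signal is nearly maximal and replicates agree. Try 1/100, because more concentrated plasma may add scatter or suppress signal through a prozone effect.

Finally, plot each candidate against the analyzer values and compute Spearman's coefficient. High responders compressed against a single ceiling need greater dilution. If the ratio ranks patients as well as AUC, drop routine titration. This local validation is needed because the effect has little cross-platform evidence and no established cause. Passing it supports ordering patients, but does not turn signal ratios into concentration ratios.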